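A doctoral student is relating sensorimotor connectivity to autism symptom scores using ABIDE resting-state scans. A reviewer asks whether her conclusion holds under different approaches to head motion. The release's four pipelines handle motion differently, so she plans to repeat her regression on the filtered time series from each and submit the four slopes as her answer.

Question 1. What must she establish before comparing slopes?

She must establish that all four inputs were really filtered. In this release, NIAK's filtered and unfiltered files coincide, and only the other three pipelines are band-passed. She can check by computing max|filtered − unfiltered| per participant and pipeline, where zero exposes duplication. Spectra based on each site's repetition time then show whether power above 0.1 Hz was removed. Detrending makes the low end uninformative.

Question 2. How does she make the comparison fair?

She filters every pipeline's unfiltered series identically, converts correlations with z = arctanh(r), and recalculates the within-person pipeline gaps and the slopes. Changes from the original values estimate the mismatch's influence. Filtering can shift sensorimotor connectivity by roughly 0.05 in z, although that loose guide does not predict a symptom slope. A much larger connectivity gap will probably survive.

Question 3. If NIAK still disagrees, is motion handling responsible?

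That remains untested, because registration, smoothing and other steps may also differ. She should report the filtering discrepancy and its measured effect, then answer the reviewer by changing only the motion correction within one pipeline.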